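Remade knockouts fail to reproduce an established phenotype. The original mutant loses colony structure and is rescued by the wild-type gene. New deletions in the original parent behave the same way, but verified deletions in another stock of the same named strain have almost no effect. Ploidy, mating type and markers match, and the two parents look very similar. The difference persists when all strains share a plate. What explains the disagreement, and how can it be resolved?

The two parent stocks most likely differ at a modifier that only matters when the gene is missing. Rescue and repeat deletions show that the original result is sound, but it depends on the background. Either stock could have changed, through a point mutation or an extra chromosome. For yeast colony structure, RIM15 and regulators of FLO11 such as IRA1, IRA2 and SFL1 are good candidates.

First, run a PCR inside the ORF in the unaffected knockouts. Correct junctions do not exclude a second copy, and if one remains, deleting it should restore the phenotype.

If your strain is Σ1278b, also sequence RIM15 in both stocks. MLY40α carries a stop (1216G>T) that barely changes colonies alone but strongly enhances weak deletions such as tpk2Δ and mga1Δ. If only your original parent has it, that knockout is really a double mutant, so test whether restoring RIM15 brings structure back.

If neither explains it, sequence both parents and a knockout from each, examining read depth as well as variants. Meanwhile, cross knockouts from the two stocks, after switching the mating type of one, and score about twenty tetrads. Every spore carries the deletion, so 2:2 segregation indicates one modifier, while a range of phenotypes within each mating type suggests several. Sequence smooth and structured pools if there are too many candidates, then confirm by swapping alleles. If inheritance is non-Mendelian, test for a prion by passaging on 3 to 5 mM guanidine hydrochloride.

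If mapping isn't worth the time, delete the gene in the earliest archived stock or a fresh isolate from the source lab to see which behavior is ancestral. Either way, freeze both parents under separate names and report the stock dependence.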